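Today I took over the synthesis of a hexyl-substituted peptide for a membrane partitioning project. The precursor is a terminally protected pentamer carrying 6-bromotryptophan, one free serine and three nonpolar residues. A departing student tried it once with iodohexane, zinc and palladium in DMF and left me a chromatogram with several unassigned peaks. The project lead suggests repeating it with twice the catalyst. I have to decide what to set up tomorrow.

Before weighing more palladium, I will look for unreacted bromide and for a peak 78 Da below its bromine-79 mass, then put a little precursor in DMF at reaction strength. Cloudiness together with those peaks would point to poor solubility, which accompanies both stalling and debromination in these Negishi reactions. Doubling the catalyst would leave that untouched.

In that case, tomorrow's solvent will be three parts dry DMF to two parts dry DMSO, once I have seen the peptide dissolve in it. DMSO is compatible with the chemistry, including free serine, though using it neat is likely to cost yield. If the precursor dissolves readily in DMF, I may not need DMSO and will examine dryness instead.

I will hold Pd(amphos)2Cl2 at 10 mol%, with 4.4 equivalents of freshly redried, activated zinc and four of iodohexane. The degassed mixture will stir rapidly under argon for one to two days at 40 °C.

Precedent for the blend is slim, so I will also try 3:1 and judge both by product area rather than bromide disappearance.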